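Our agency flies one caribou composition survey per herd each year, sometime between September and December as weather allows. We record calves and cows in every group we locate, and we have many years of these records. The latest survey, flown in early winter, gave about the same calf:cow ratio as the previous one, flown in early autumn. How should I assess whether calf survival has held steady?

Adjust both ratios to one date before comparing them. From your records, estimate the daily slope b, including year and a random herd intercept, with growing and declining periods fitted separately. Subtract b × (survey day − reference day) from each ratio. Repeat at both confidence limits, even for a nonsignificant slope, and include sampling error.

Later surveys can read higher despite calf deaths, possibly because mothers are slow to rejoin visible groups, so equal ratios could conceal poorer survival. Evidence for this is geographically limited, so let your own adjusted interval decide what you claim.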